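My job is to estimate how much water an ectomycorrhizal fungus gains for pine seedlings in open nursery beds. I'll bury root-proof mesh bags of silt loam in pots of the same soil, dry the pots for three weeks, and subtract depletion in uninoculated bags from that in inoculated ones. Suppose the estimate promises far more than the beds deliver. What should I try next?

Before blaming the weather, I should ask what the assay contains that the beds lack: a seam across the flow path. An artificial seam can hold back the reference treatment, so that merely getting across it scores as an advantage.

Loam can partly disconnect from mesh as it dries, probably because it shrinks, and hyphae seem to span the resulting gap. The evidence is thin, and for this soil and fungus it's only a suspicion. Still, water trapped in my control bags would inflate the estimate, and more pots would only make the wrong number more precise.

My next experiment will therefore have no fungus in it. I'll saturate 5 cm cores of the silt loam, half divided by bag fabric, and track evaporation with tensiometers 1.25 cm above and below mid-height. If the fabric steepens the potential difference at similar flux, I'll predict bag moisture from the surrounding soil's moisture, both with and without it. Control bags should fit the first prediction. Inoculated bags that only reach the second may just be recovering flow that the beds already allow.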